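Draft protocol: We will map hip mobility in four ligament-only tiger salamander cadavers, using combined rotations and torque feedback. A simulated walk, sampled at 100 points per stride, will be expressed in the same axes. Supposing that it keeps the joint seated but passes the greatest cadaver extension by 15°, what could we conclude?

Comments: This asks a handful of specimens to set a limit for a species. Sample extremes can fall short of real ones, because individuals vary and gentle testing may stop early. Here the four hips could understate extension, leading you to reject a real walk.

You could not exclude it on 15° alone. Living salamanders can walk about 20° beyond cadaver hip extension, and cadavers can differ by over 40°. The evidence is limited and the cause unsettled.

1. List each specimen's extension limit, with the other two rotations at that limit.
2. Leave out each cadaver in turn, and compare its excess over the others with yours.
3. If your excess is comparable to specimen variation, report the gait as outside the sampled range but not excluded.
4. Seek confirmation in living bone poses over a full stride, ideally from biplanar X-ray video.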